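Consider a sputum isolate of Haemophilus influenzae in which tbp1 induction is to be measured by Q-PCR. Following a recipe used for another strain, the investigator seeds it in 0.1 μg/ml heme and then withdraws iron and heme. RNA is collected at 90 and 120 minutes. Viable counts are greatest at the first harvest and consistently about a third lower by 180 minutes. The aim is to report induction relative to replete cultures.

Raise the seed heme to about 2 μg/ml and repeat the experiment before trusting either harvest. Keeping only the 90-minute sample is no remedy. RNA can be too erratic for Q-PCR even at maximum counts, probably because heme stores dwindle before cells die. A mild decline therefore calls the preceding samples into question.

Accept the new conditions when viability lasts well beyond sampling, independent cultures give matching total RNA and transcript yields at both times, and tbp1 remains clearly regulated. The onset of the failure is poorly defined, so check each strain directly.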